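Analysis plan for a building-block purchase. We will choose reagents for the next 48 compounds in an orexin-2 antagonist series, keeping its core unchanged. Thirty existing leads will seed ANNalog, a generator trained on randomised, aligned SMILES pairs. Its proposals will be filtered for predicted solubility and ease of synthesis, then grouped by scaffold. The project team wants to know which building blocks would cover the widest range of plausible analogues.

Most people would paste in the leads' canonical SMILES and concentrate on the filters. However, filters cannot select scaffolds that were never generated. Canonical inputs each recover around 5% of known scaffolds under heavy sampling, whereas core-first inputs recover around four times that, with a further gain from forcing the core.

We will therefore identify the core by substructure query, shuffle each lead with RDKit's RenumberAtoms, and write it with canonical=False until _smilesAtomOutputOrder shows the core at the front. One such string per lead will be the input. Its opening core tokens will also be the decoder's fixed prefix, checked to leave our diversification sites open. Each lead will receive 5,000 multinomial samples.

Before filtering, we will record coverage as the mean fraction of distinct known Bemis–Murcko scaffolds recovered per lead, excluding that lead's scaffold from numerator and denominator. This measures coverage of known chemistry and does not predict potency.

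Building blocks will be ranked and ordered from the filtered, forced-core pool.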